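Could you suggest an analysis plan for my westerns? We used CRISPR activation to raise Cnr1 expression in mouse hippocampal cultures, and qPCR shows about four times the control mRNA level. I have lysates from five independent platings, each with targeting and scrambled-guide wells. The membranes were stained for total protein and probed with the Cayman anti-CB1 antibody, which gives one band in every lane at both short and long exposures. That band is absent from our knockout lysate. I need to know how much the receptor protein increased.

The natural first move is to measure the band, correct for loading and compare it with controls. For your blots, that is the right analysis.

It becomes unreliable when an antibody detects several bands that respond differently. With the Immunogenes anti-CB1 antibody, activating Cnr1 in mouse neurons can raise a faint ~45 kDa band roughly two- to fivefold while leaving the dominant ~33 kDa band flat. Measuring the strongest band or the sum then conceals the response, despite knockout validation. Labs have had mixed results on this, so check it in a pilot if you ever switch to that antibody.

Your antibody gives one band even on long exposures. You have no choice of bands to make, and no separate, unchanged band to dilute the measurement. Go ahead as follows.

1. Run a lysate dilution series. Choose a load and exposure at which both CB1 and the total protein stain respond linearly, including in your brightest activated sample.
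2. Draw an equally sized box around the band in each lane and subtract the local background.
3. Divide each value by the total protein signal from its lane.
4. Divide each normalized value by the mean of the scrambled-guide controls on the same membrane. This gives the fold change.
5. Plot all five platings and report the average change with a confidence interval. Treat each plating as one biological replicate, keeping its targeting and control samples paired in the statistical analysis.
6. Compare the direction of the change with your qPCR. Four times the mRNA need not produce four times the protein, so a smaller increase is no reason to reject the blot.
7. Show the uncropped membrane with its markers and the knockout lane.

Report the result as the fold change in CB1 protein detected by this antibody.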